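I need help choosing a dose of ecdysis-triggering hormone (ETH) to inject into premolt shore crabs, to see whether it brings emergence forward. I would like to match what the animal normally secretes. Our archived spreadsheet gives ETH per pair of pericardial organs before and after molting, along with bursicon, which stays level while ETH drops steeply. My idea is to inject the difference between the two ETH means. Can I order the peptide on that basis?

That difference may be hormone left in the carcass. ETH clusters on the organs' anterior and posterior bars, and losing these delicate parts at the molt can resemble roughly 95% depletion. Bursicon is spread throughout, so it cannot vouch for those particular regions. Use the archive only if both bars were verified before extraction.

Base your starting dose on circulating hormone instead: pmol = peak nM × hemolymph ml. A peak near 2 nM in an assumed 15 ml requires about 30 pmol. This ignores clearance, so check the titer after injection.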